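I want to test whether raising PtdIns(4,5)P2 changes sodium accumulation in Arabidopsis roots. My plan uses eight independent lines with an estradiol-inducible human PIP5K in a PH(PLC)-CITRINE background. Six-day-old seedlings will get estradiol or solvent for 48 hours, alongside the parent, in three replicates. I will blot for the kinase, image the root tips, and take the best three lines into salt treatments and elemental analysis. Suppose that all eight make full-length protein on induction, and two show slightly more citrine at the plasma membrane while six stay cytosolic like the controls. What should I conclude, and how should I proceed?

You can conclude that induction produces full-length kinase, but you do not yet know whether any line has more PtdIns(4,5)P2. Failed induction and truncation are excluded by the blot, and an effect of estradiol alone should show in the treated parent. The blot cannot tell you whether a human enzyme is active or reaches its substrate in a root cell.

It is tempting to treat the two brighter lines as successes and the other six as failures. However, your reporter is cytosolic in controls even though their plasma membranes contain this lipid, so it is operating near or below its detection threshold. A real increase could go unseen. The PH domain also binds soluble inositol trisphosphate, so faster lipid turnover could keep it off the membrane. All eight lines might therefore have responded, or none.

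The two apparent positives carry their own risk. Each line has a separate insertion and may express the reporter at a different level, while 48 hours of induction could alter cell size or vacuolation. A thinner layer of cytoplasm pressed against the cell edge can resemble membrane recruitment. I cannot say that this has happened, but choosing slight changes from eight lines favours such effects, and more imaging with the same probe would not settle the matter. If you went straight to salt, unchanged sodium could mean either that the lipid is irrelevant or that you never raised it.

Keep all eight lines and postpone the salt work until you have measured the lipid directly. Label seedlings with radioactive phosphate, extract the roots, and quantify PIP2 relative to total phospholipid by thin-layer chromatography, comparing estradiol with solvent at 48 hours in each line and the parent. Take forward the three with the clearest reproducible increase, whatever their citrine pattern. If none increases, revise the construct before spending material on elemental analysis.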